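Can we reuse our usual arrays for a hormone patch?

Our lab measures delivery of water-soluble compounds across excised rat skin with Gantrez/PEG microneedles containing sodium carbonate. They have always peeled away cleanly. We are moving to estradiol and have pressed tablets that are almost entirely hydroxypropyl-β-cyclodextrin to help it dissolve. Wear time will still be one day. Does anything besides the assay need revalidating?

Yes, you need to recheck removal, because your clean record belongs to the old reservoirs. With this much cyclodextrin on top, Gantrez/PEG tips can end up stranded in the skin, even from a batch that passes every dry test. Support for this is modest and comes from porcine tissue, so see what happens in rat skin.

Apply the estradiol tablets for a whole day, and give parallel arrays tablets in which glucose takes the cyclodextrin's place. After peeling, leave each site unwiped and magnify both surfaces. Residue opposite a stump is probably a tip, however much it resembles precipitated hormone. Record the percentage of the original needles lacking tips on every array.

If both sets suffer, look at your cure, swelling and peeling technique. If only the cyclodextrin set does, keep the solubiliser and replace the gel. Try 15% PVA (85–124 kDa), 10% PVP (58 kDa) and 1.5% citric acid by weight in water, cast, dried and heated for three hours at 130 °C. Confirm that it comes out complete under your tablet before comparing estradiol flux.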